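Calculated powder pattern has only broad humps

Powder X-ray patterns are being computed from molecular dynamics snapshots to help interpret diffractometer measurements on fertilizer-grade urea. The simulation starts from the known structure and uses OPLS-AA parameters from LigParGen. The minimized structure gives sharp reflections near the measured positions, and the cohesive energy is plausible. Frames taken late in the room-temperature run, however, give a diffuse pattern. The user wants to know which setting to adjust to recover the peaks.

**Likely cause.** The simulated sample has probably become amorphous, which no diffraction setting can repair. LigParGen derives charges for each molecule, so its output is in practice a different force field from OPLS-AA with tabulated charges. For urea, the derived charges are much stronger and appear to pull the lattice into a dense, disordered solid. Minimization hides this by keeping molecules near their starting positions, and the energy hides it because the disordered solid remains strongly bound.

**Remedy.** The first three steps matter most.

1. List the generated and tabulated charges side by side. Look for much larger differences between hydrogen-bonding atoms in the generated set.
2. Run both models from the experimental structure, using about 5 × 5 × 5 periodic cells. Allow at least 10 ns at 300 K and ambient pressure, with each axis scaled separately.
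3. View the trajectories. Disorder without translation or rotation confirms an amorphous solid, while disorder with motion indicates a melt. If order remains, equivalent axes should fluctuate about one mean, and a lasting split indicates distortion.
4. For ordered runs only, obtain E(crystal)/N − E(isolated molecule) from mean potential energies, where N counts the molecules. Check its magnitude against the sublimation enthalpy.
5. Restart from another polymorph and at higher temperatures to reveal trapped states. Periodic crystals superheat, so do not infer a melting point.
6. With one water model throughout, examine density, radial distribution functions and diffusion from dilute to supersaturated solution. The diffusion coefficient is one-sixth of the mean-square displacement slope. Dense, slow solutions suggest overbinding.

Recompute the pattern with a model that retains the packing and passes in solution. Tabulated OPLS-AA and the charge-optimized GAFF-D3 are good candidates, though modest overpacking will shift reflections toward higher angles.

**Limits.** The charge explanation is an inference from short urea simulations with fixed cell angles. For another compound, let the side-by-side run decide.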